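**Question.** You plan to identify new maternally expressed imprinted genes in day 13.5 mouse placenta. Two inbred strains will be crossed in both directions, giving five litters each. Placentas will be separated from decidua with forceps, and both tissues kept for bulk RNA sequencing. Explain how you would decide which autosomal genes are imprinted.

**Model answer.** The design defines a tissue by what comes away in one piece. Adherent material is then indistinguishable from true constituents, inflating their apparent contribution. In epithelial cultures, for example, reporter-positive cells perched on a monolayer are counted as members by flow cytometry.

Here the adherent cells are maternal, from the narrow zone contacting invasive trophoblast, and they add maternal reads whichever way the cross runs. Because they are a small part of the decidua, their characteristic genes are probably undercorrected even when most genes return to 50:50. Strong reciprocal bias without blood or decidual enrichment is thus compatible with either contamination or imprinting.

I would first subtract c × r from each bias score, where c is contamination estimated from biallelic genes and r is the decidua-to-placenta expression ratio. I would exclude blood-enriched candidates and those with r above 3, then retest significant, replicated novel maternal calls at a cutoff of 0.7 using the highest c.

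Survivors would need in situ localisation, remembering that trophoblast expression alone clears nothing. I would call imprinting only on direct evidence, such as bias persisting after embryo transfer into mothers whose alleles can be distinguished from the embryo's.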